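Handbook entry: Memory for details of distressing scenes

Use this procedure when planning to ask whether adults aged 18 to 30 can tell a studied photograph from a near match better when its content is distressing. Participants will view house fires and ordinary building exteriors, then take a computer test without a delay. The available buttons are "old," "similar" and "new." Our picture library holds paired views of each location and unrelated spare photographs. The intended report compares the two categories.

The usual analysis credits participants for calling a near match "new," as a two-button test would. In young adults tested immediately on scenes with these three buttons, that score favors neutral scenes, yet crediting "similar" favors negative scenes. Ordinary recognition barely differs, so it gives no warning. Which score better measures discrimination remains unsettled.

1. Present study pictures for 2.5 seconds each. For each category, prepare 26 exact repeats (targets), 26 near matches (lures) and 26 unrelated pictures (foils). These are workable amounts, and all three types are needed for the subtractions.

2. Tell everyone that "old" means identical, "similar" means resembling a studied picture, and "new" means completely new. Shared wording keeps the task the same for all.

3. For each participant and category, calculate P(similar | lure) − P(similar | foil). P(similar | lure) is the proportion of lures called "similar." The subtraction allows for using that button on unrelated pictures.

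4. Also calculate P(new | lure) − P(new | target), which allows for rejecting pictures that really were studied.

5. Report both scores, recognition as P(old | target) − P(old | foil), and every response proportion, so readers can see where the answers went.

6. Compare the category rankings. If they agree, proceed with both reported. If they conflict, state that the result depends on scoring. Calculating both reveals the conflict but cannot decide it.

7. Before attributing a difference to unpleasantness, obtain independent arousal ratings for all pictures and compare the more and less arousing halves of the fire set. In this task, more arousing lures attract more "similar" answers.

8. When rankings conflict, first try showing each target beside its own lure and asking which was studied. This removes the choice between "similar" and "new." Use fresh pictures or participants to avoid carryover, and name no winning category until you have independent evidence.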